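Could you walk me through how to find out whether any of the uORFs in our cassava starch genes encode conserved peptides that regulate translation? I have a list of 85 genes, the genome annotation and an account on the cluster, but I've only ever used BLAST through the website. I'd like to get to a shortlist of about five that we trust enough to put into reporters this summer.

Use conservation to choose the candidates, then reporters to test regulation. With 85 genes you may find only one or two, or none, since conserved peptide uORFs are rare.

Start by checking your genes' Arabidopsis orthologues against published conserved peptide uORF lists and TAIR. Then ask your cluster support to help install BLAST+, gffread, MAFFT and Biopython through conda, and for an example job script. Extract spliced transcripts with gffread, take the sequence before each main start codon, and list every AUG-initiated ORF of at least 10 codons. Check short or missing leaders against cassava RNA-seq.

Download RefSeq transcripts for 20 to 30 plants, including rubber tree, castor bean, Jatropha, poplar and several other orders, and build a database with makeblastdb. Use tblastn with each main protein to find its likely orthologues, then extract their uORFs the same way. Compare peptides within each gene group using blastp (the blastp-short task below about 30 residues), and align matches with MAFFT. This catches short peptides that a database-wide search misses. Run cassava's bZIP11 and SAMDC homologues first, as both should give known conserved uORFs.

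Favour candidates found in at least three orders, with conserved start and stop positions and Ka/Ks below about 0.5, which you can estimate with PAL2NAL and codeml. Inspect each finalist in a genome browser to make sure it is transcribed and isn't a misannotated piece of the main protein. Real regulators can also have splice variants that join them to the main ORF, so a candidate fused in under about 30% of homologous transcripts is still worth testing (check that this rough cutoff keeps your two controls). If too few survive, look within Euphorbiaceae, accepting weaker evidence, or widen the list to sugar metabolism and signalling genes.

For the reporters, confirm each leader by RT-PCR or 5' RACE and place it ahead of luciferase, with a second luciferase for normalisation. Compare the wild type, a start codon mutant and a frameshifted version that changes the peptide but keeps its start and stop positions. That last comparison shows whether the peptide matters. Test in protoplasts or Nicotiana benthamiana with and without sucrose, since repression may depend on a metabolite.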